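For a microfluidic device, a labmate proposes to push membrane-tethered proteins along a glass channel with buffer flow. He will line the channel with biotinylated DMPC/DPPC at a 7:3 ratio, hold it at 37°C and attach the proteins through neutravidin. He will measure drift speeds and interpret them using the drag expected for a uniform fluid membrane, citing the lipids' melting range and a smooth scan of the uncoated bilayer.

Both pieces of evidence concern lipid without protein, so neither establishes what his proteins will travel through. On glass, neutravidin diffuses about 15% more slowly on this blend than on fully fluid membranes, even though bleached regions refill completely. On a wafer, sparse imaging shows nanoscale features emerging after coupling.

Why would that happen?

The cause is unknown. Bound protein might raise the melting temperature, creating gel patches that obstruct movement. Alternatively, the features might be protein clusters, with the additional DPPC accounting for the slowing.

The practical check is the same either way. With flow stopped at 37°C, he should bleach labelled protein in replicate channels containing his blend, neighbouring blends and DMPC, matched for anchor fraction and loading. He should compare both diffusion coefficients and mobile fractions. Assuming nanoscale uniformity also requires atomic force microscopy before and after coupling on his glass, where the features haven't been established.

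If either mobility value is below DMPC's beyond replicate scatter, he should build the device with a blend well inside the range that matches.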